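Reading a kinase gel in a hurry, I'd credit the whole phosphorylated band to the enzyme that was added. But substrate purified from E. coli can be partly phosphorylated beforehand, probably by the host. What I take from this is that the organism supplying my material may already have changed the thing I'm scoring.

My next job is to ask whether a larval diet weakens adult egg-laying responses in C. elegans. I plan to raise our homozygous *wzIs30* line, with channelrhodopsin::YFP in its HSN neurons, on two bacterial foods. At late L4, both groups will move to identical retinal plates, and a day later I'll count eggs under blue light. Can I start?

I'm taking a standard line as a clean starting point, so anything it brings with it will be booked to my treatment. The worms are my substrate, and their neurons may be altered before the light comes on. I could report that diet weakens signaling when it really aggravates a defect peculiar to this line.

I can't start yet, because two copies of *wzIs30* upset HSN development in some animals. The mechanism is unknown. Mutants may differ in susceptibility, and I suspect that diets could too, so subtracting a control baseline won't do. I'll mate homozygous males to otherwise identical hermaphrodites without the transgene, raise the offspring on each food, and test YFP-positive daughters. I'll also examine HSN cell bodies, processes and vulval synapses on both diets, and in any mutant I add.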